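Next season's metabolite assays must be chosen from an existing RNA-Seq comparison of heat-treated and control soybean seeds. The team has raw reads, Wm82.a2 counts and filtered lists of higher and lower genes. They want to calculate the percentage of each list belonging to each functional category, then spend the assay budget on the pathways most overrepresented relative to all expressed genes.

A category's share is k/N, where k is its number of hits and N is the list length. This is meaningful only if the entries represent mRNAs, yet dozens of Wm82.a2 models are ribosomal DNA.

Suppose a library has T reads, of which a fraction f comes from leftover rRNA. Each such model collects reads in proportion to fT, while mRNA depth is about (1−f)T. Its normalized abundance therefore follows f/(1−f). A treatment difference in f moves all these models the same way, potentially past every routine cutoff.

If R of them enter a list, and r carry the category's label, the corrected share is (k−r)/(N−R). Should R reach a third of N, a category containing none has a true share 1.5 times its apparent one. A deserving pathway could miss the budget, while a misleading label could promote another.

So find R first. Match transcripts to nuclear and organellar rRNAs at roughly 90% identity over 100 bases, checking doubtful alignments because this rule is unvalidated. Record R for each direction, exclude those models from the counts and background, and renormalize and retest before ranking pathways.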